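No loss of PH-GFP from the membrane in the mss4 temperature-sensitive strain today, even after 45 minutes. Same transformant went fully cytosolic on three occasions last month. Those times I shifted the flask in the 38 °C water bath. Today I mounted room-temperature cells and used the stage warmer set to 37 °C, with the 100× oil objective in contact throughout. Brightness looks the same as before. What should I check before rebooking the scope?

Check the temperature at the coverslip, because your cells very probably never reached the restrictive temperature. An unheated oil objective draws heat from exactly the spot you're imaging and can hold it several degrees below the stage setting. You also set the warmer a degree below your bath and started with cool cells.

The quickest test is to repeat the 38 °C flask shift for 45 minutes with the same culture, keeping half at room temperature. Look within a minute or two of mounting, since PI(4,5)P2 can recover as the cells cool. Any fluorescence microscope that resolves the rim will do. If the shifted cells go cytosolic, the strain and reporter are fine. If you can get ten minutes between bookings, also put a fine thermocouple in a dummy slide and read it over the lens with the oil in contact.

For the next session, use an objective heater with the stage warmer and allow at least 30 minutes to equilibrate, or give a heated enclosure a couple of hours. Adjust until the sample itself reads 38 °C. Prewarm the slides, medium and oil, seal the coverslip against evaporation, and bring bath-shifted cells in a warm block as your positive control. Include wild-type cells with the reporter to control for heat alone.

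If you can't heat the objective, shift in the bath and mount a fresh sample for each time point. To follow individual cells, a 40× or 60× dry objective avoids the heat sink, at some cost in resolution and signal.

Only if the bath shift also fails would I suspect a mixed-up culture, revertant or suppressor. In that case, streak it at 25 and 38 °C beside wild type, and go back to your frozen stock if it grows at 38 °C.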